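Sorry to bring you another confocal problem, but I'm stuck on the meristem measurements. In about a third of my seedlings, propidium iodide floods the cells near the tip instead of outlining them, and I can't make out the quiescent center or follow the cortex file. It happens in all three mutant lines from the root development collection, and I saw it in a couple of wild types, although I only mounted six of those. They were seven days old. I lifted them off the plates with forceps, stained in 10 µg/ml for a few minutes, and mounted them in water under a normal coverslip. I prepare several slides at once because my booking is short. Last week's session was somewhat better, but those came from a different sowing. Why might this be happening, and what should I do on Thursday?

Most likely you're damaging the tips during mounting. Propidium iodide floods cells whose membranes are broken, and seeing it in wild type and all three mutants points to handling. Two out of six wild types is the same rate as in your mutants, although it's a small sample.

These are the causes I'd consider, likeliest first.

1. The coverslip is crushing the roots, especially as waiting slides dry and pull it down. Support it with two strips of double-sided tape, use plenty of liquid, and lower it gently.

2. The roots are waiting too long after staining. PI gradually enters stressed cells, so later slides will look worse. Your concentration is fine, but stain for about a minute, rinse briefly, and image within ten minutes.

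3. The tips are being injured or dried during transfer, which often leaves patches of flooded outer cells. Wet the seedling first, lift it from under the cotyledons without squeezing, and put it straight into liquid.

4. That sowing was stressed, perhaps by dry plates or roots reaching the bottom. Choose roots growing freely on the surface, and use five-day-old seedlings in future, with all genotypes the same age.

On Thursday, take the closed plates to the microscope with slides already taped, and mount two or three seedlings at a time. That costs only a couple of minutes per slide. Start with one wild-type slide made the new way and one made the old way, then revisit the old one after 20 minutes. Immediate flooding only on the old slide suggests crushing, while flooding that grows suggests waiting or drying. If both are bad, suspect transfer or the sowing.

If gently mounted mutants still show a few filled cells just above the quiescent center while wild types are clean, score them, because that can be real stem cell death.

As a fallback, fix spare seedlings in 4% paraformaldehyde, clear them in ClearSee for several days, and stain with Calcofluor White. Those can be prepared in batches, which suits short bookings.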